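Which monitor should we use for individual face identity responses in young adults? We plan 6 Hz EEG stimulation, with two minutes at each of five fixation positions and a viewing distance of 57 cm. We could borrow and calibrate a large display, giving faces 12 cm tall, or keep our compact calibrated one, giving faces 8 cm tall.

Choosing the smaller of two briefly flashed images can cost signal, perhaps because fine differences become hard to pick up in one look. With faces, that cost is severe at 3°, where only about one adult in seven reaches significance at all five positions.

The loss appears below roughly 6.7°, however. At 57 cm, a centimetre subtends about a degree, so your compact display gives 8° faces. Both options lie on the detection plateau, and going to 12° should gain you little.

Keep your own monitor and run the five positions as planned. Expect about 85–90% of individual tests to be significant, and roughly two thirds of participants to pass throughout.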